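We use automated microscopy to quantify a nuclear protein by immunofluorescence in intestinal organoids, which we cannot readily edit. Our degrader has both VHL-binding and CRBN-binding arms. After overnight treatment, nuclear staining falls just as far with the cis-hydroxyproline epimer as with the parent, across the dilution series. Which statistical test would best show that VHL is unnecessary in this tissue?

The staining you measure reflects both how much compound reaches the cell interior and how efficiently it works there. Epimerization can increase the first while reducing the second. More epimer acting through CRBN can therefore produce the same image as less parent using both ligases, and no statistical test can separate those explanations.

Repeat the parent titration with VHL available and unavailable. A matched knockout would be the first choice, but you can pretreat with 20 µM VH298. Confirm that this protects against a VHL-only degrader in your organoids. Fix samples at several early times as well as overnight, since a late endpoint can conceal slower degradation. Reduced potency or speed under blockade indicates that VHL contributes.

In a CRBN NanoBRET reporter line, also determine IC50(live)/IC50(lysed) for each isomer around your treatment duration. Similar lysed values with a smaller ratio for the epimer suggest better intracellular access. Treat this as supporting evidence, because the phenomenon is little studied and uptake in organoids may differ. Until the blockade experiment is done, describe VHL's role as unresolved.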